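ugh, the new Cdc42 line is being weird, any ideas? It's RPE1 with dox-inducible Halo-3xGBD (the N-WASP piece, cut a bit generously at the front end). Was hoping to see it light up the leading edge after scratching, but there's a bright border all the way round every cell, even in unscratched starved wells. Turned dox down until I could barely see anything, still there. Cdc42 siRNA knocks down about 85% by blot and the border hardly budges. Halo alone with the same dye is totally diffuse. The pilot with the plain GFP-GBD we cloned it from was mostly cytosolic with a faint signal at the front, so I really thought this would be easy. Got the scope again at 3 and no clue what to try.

My bet is the three back-to-back GBDs. Even two of the closely related WASp domain in tandem can put a sensor on the membrane at rest, despite low expression. The likely reason, though unproven, is that repeats amplify lipid binding too weak to show in a single copy like your pilot. That would explain why the border survives starvation, low dox and Cdc42 knockdown. Your generous front end may also include N-WASP's basic region, which binds PIP2. Before 3, check your map for the lysine-rich stretch around residues 186 to 200.

Less likely, the trimer binds avidly enough to detect residual Cdc42 or relatives such as RhoQ and RhoJ.

At the scope, I'd try these:

- Image a few cells, add 5 to 10 µM ionomycin in calcium-containing medium, and take a frame every 5 seconds for 5 minutes. This depletes PIP2 and reduces the inner leaflet's charge, so rapid release supports lipid binding, although calcium does plenty else. A PLCδ PH well is a good positive control if anyone has one ready.
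- Scratch another well about an hour beforehand and add a spectrally separate membrane dye just before imaging. Dividing Halo by that signal may reveal front enrichment underneath the border, and corrects for ruffles looking bright simply from extra membrane.
- If you have pilot cells, give them the same dye to see whether their faint front signal holds up.

Then reclone as GBD-mScarlet-I-GBD (or with Halo in the middle), or as one GBD on dimericTomato. Both tend to relocate better than a plain single copy with less border than a tandem, though some may remain. If the basic stretch is there, also try starting each GBD just after it. Make an H208D version of the current construct alongside, mutating all three copies to cripple Cdc42 binding. A border that persists points to lipid, whereas one that vanishes means GTPase binding. Test transiently before making another line, comparing starved cells with Halo alone and then scratching.

If the signal is too weak, try dimericTomato-wGBD, the WASp version, which responds more strongly but discriminates less strictly against Rac.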